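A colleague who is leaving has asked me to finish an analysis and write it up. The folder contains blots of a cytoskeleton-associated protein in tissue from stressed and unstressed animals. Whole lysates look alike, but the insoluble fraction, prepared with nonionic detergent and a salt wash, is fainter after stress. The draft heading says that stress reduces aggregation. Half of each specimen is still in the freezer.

Before keeping that heading, I have to ask why this protein would sediment in a healthy animal. It binds filaments, and these washes probably leave those filaments in the tube. A fainter band could therefore mean less protein in its proper place. Scarce aggregates might have multiplied underneath that change without my seeing them.

For now, I can write only that cytoskeletal binding may be reduced, and that aggregation is undetermined and could be higher.

The frozen halves let me go further. I will try a more demanding series on practice tissue, moving from Triton through heavy sucrose and prolonged salt with DNase to 0.5% sarkosyl. My acceptance rule is that the partner filament protein disappears from the blot while an established aggregate survives. Persistent partner means too little washing, and a missing aggregate means too much.

That fraction will decide the heading. If its bands are barely visible, I will code the lanes and count positives in each group. Lost binding is still only my hypothesis, so I will show both preparations and the totals together.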